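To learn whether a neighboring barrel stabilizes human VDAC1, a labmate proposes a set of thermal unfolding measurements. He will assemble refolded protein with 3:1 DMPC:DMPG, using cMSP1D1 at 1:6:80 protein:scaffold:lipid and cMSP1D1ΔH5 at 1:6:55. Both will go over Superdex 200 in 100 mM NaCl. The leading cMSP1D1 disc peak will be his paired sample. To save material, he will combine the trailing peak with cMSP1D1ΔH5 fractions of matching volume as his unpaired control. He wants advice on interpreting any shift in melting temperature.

The control combines discs from two different scaffolds solely because they elute together. Here, those fractions differ in copy number. The trailing cMSP1D1 peak contains two barrels per disc, whereas the cMSP1D1ΔH5 peak at about the same volume mostly contains one. The leading cMSP1D1 peak also contains one. His supposed pairs would therefore be singles, and his control would be a blend containing the real pairs. No melting shift between them could answer his question.

The preparation should be revised in five steps.

1. Collect the leading cMSP1D1 peak, the trailing cMSP1D1 peak and the cMSP1D1ΔH5 disc peak as three separate samples, dropping overlapping fractions. Leave out the high-molecular-weight material ahead of the cMSP1D1ΔH5 discs, which is most likely aggregated protein and lipid.

2. Deplete empty discs from each sample, so that the scaffold being measured belongs to occupied particles.

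3. Run SDS-PAGE with a dilution series of known amounts of VDAC1 and the relevant scaffold. Convert the bands to moles, divide VDAC1 by scaffold, and double the result to estimate barrels per disc. Expect about one for the leading cMSP1D1 peak and two for the trailing peak.

4. Confirm those preliminary values by single-particle cryo-EM of each sample. At around 7 Å, the maps will show whether there is one barrel or two.

5. Measure unfolding on the counted samples in the same buffer and at the same VDAC1 concentration, with empty discs as a blank for the scaffold's signal.

Even unmixed, the cMSP1D1ΔH5 sample would make a poor control. Roughly two thirds of its particles are undersized, with no visible lipid and no resolved N-terminal helix in the pore, so it differs from the pairs in more than barrel number.

He should make the comparison within cMSP1D1, and report the shift as the melting temperature of the trailing, paired pool minus that of the leading, unpaired pool.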